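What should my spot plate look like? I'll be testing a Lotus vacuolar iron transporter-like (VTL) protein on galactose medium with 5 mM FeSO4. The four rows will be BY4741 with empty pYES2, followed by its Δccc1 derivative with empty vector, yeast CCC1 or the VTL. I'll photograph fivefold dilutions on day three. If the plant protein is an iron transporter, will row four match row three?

Best answer: You are using a strong, native control to vouch for a host's ability to reveal a foreign and possibly weaker activity. Such a control establishes that a large effect is detectable. Whether a smaller one appears can depend on the lineage of the cells, so an experiment may pass all its checks and still miss it.

Rows one and three should grow, and row two should struggle. Row four can't be predicted with confidence. VTL rescue may be only partial, and in BY4741 it can be missing altogether, even for a protein that visibly rescues the same deletion in DY150. That isn't established for VTLs generally, and there is no known mechanism. Still, row four could match row two, and your tidy controls would tempt you to declare a real transporter inactive.

Since the choice of strain can make the difference between some rescue and none, build all four rows in DY150, a W303 derivative, using its own wild type and Δccc1 mutant. Add a VTL already known to complement if one is available, and pour a matching plate without added iron to confirm that everything grows. Then judge row four by whether it beats row two.

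If you go ahead with the present strains and row four stays blank, write only "did not complement in BY4741; inconclusive, as VTL complementation can depend on background". Your next experiment should then be the same plasmid in DY150 Δccc1.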